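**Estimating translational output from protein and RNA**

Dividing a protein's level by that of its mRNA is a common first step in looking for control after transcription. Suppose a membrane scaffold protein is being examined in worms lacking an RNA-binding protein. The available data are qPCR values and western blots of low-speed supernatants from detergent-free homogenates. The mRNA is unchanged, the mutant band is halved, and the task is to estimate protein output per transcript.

The numerator must be total protein, which these blots may not represent. Even gentle clearing can sediment much of a scaffold, and greater sedimentation in the mutant would masquerade as poor translation.

Before dividing, blot uncleared worms boiled in SDS. Also spin matched homogenates, bring each pellet to the volume of its supernatant, and load equal volumes. The two signals give the sedimented share, P/(P + S). If this share rises while the total holds, the protein has redistributed. Calculate protein per transcript from the uncleared measurement alone.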